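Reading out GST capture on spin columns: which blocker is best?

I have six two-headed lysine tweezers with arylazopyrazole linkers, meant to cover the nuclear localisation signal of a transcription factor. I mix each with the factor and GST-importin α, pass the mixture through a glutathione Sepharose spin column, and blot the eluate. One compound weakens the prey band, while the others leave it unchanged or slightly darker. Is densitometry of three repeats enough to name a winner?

No. Such tweezers can stick to glutathione Sepharose, depleting compound or tethering prey, so your winner may simply be the one that doesn't stick. Check bait-free columns for lasting yellow colour or compound-dependent prey retention.

Compare all six in solution by fluorescence anisotropy. Preincubate about 50 nM dye-labelled signal peptide with 20 µM compound, then titrate importin, holding peptide and compound constant. Add compound first, because displacing a tight complex may fail. Rank by apparent KD with compound divided by KD without, treating unresolved shifts as ties.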